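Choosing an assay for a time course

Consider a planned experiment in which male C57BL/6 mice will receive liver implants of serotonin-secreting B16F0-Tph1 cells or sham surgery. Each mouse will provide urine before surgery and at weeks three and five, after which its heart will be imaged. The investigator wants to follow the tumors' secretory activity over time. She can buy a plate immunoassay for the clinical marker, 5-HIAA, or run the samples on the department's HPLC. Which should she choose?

The HPLC is the better choice, provided that she uses it to measure serotonin as well. At five weeks in this model, urinary 5-HIAA can be near control values although urinary serotonin has risen and the right heart valves have enlarged. The reason has not been established. Even a perfectly accurate 5-HIAA kit could thus make an active tumor appear silent, whereas a second analyte costs little and can expose the difference.

Laboratories do not all obtain the same pattern, and it should not be assumed at earlier weeks. The first cohort should therefore test both markers at each time point, with about seven tumor-bearing mice and seven concurrent shams. A third group with unmodified tumors of matched burden helps to distinguish secretion from the effects of carrying a tumor.

At each collection, house the mice singly in metabolic cages for 24 hours and freeze the urine at −20 °C. After thawing, spin it at 2,000 × g for 10 minutes at 4 °C and bring it to pH 2–3. Assay serotonin and 5-HIAA in triplicate on a C18 column with electrochemical detection, calibrating from 50 to 5,000 nmol/L. Determine creatinine in the same specimens. Because serotonin may be barely detectable, use spiked urine to verify that it can be quantified.

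For every specimen, calculate y = log(serotonin/creatinine). Compare tumor-bearing mice with shams from the same week, and repeat the comparison for 5-HIAA. A serotonin rise that also appears with unmodified tumors should be considered nonspecific, and the peak verified by LC-MS/MS. Any claim of selective right heart exposure requires right ventricular and peripheral blood serotonin from additional, unimaged animals.

The outcome determines the readout. Retain 5-HIAA if its rise is clear and reproducible. If neither marker moves, assay serotonin in culture supernatant and right ventricular blood before rejecting the model. If serotonin alone distinguishes the groups, build the time course on it and present 5-HIAA beside it.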